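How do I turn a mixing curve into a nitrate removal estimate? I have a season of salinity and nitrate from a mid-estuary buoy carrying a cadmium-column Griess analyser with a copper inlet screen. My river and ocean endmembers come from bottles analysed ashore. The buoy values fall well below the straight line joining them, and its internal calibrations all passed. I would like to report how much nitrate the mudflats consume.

Hold off on crediting the mudflats, because your screen could produce that sag. Copper inlets can make this chemistry underread by 20–90%, usually more at higher salinity. The best explanation, still unconfirmed, is that thiols and chloride preserve leached Cu(I), which attacks the diazonium intermediate. A copperised column gives no immunity. Your internal calibrations bypass the screen, and clean standards could pass even if routed through it.

Take fresh estuary water at several salinities and measure it repeatedly through the screen and through plastic alone, with the buoy's usual waiting time. Compare 100 × (screen/plastic − 1) with the percentage scatter among repeats. Check the buoy against simultaneous bottles taken clear of its inlet too.

If it reads low, replace the screen with plastic and base your estimate on bottles or new data. A constant correction would leave the curve distorted.

With trustworthy values, apparent percentage removal is 100 × (1 − observed/expected), where expected is the mixing-line concentration at that salinity. This assumes steady endmembers and no additional water sources.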